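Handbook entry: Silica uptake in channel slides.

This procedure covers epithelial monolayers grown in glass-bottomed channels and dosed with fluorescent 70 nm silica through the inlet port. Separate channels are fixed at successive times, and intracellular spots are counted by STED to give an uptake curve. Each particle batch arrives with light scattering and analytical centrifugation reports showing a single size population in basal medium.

1. Load particles freshly diluted in medium containing 10% serum. Without serum, silica can form micrometre-sized clumps on cells, whatever the batch reports show in suspension.
2. Wash, fix and image a trial channel for each time point, because evidence from static wells may not transfer.
3. Require separate spots without large surface clumps. Clumps saturate the detector and resist segmentation, and dimming the laser loses single particles.
4. Reduce the dose if clumps appear, since concentrated silica can agglomerate even in serum.
5. Label the curve as uptake with serum, because serum-free uptake may be higher.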